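In developing ferret retina, an immunotoxin directed at starburst amacrine cells depletes horizontal cells by about 90%, as severely as its target, and thins the retina, while about three quarters of ganglion cells remain. Photoreceptors look normal, judging by visual inspection of one marker. It is therefore unsafe to attribute a phenotype to starburst loss just because the antibody stains selectively and most ganglion cells survive.

Count cell classes across the whole retinal depth. Include calbindin and calretinin, which reveal horizontal cell depletion that starburst, ganglion cell and photoreceptor markers miss. Horizontal cells lie at the outer edge of the inner nuclear layer, so position distinguishes them from other labeled cells.

Fix treated and saline-injected retinae for 10 minutes in 4% paraformaldehyde, immerse in 30% sucrose and cryosection at 18 μm. Block for 4 hours in 10% donkey serum with 0.3% Triton X-100. Incubate overnight at 4°C with antibodies to ChAT (1:50), calbindin (1:1,000), calretinin (1:500), Brn3a (1:50) or recoverin (1:1,000). Wash, apply secondaries (1:200) for 2 hours, wash again and mount with DAPI. Count two 1-mm fields, 500 μm either side of the optic nerve head, in four to six sections per retina, and measure retinal thickness.

Why horizontal cells are lost is unknown. Living cells may take up a conjugate even though its antibody does not stain them in fixed tissue. Alternatively, they may die as a consequence of starburst loss, which better targeting would not prevent. The survey detects the depletion either way.

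For a quick check on an existing experiment, stain spare treated and control sections for calbindin or calretinin and count horizontal cells at matched eccentricity. Confirm any depletion with the second marker, and where horizontal cells are preserved, examine the other classes and retinal thickness before crediting starburst loss.

Counts cannot tell you which loss causes a phenotype. When several classes are depleted, interpret the treatment as a general disruption of retinal circuitry. To isolate the starburst contribution, the first thing to try is an independent, more selective manipulation.

This depletion is established in central ferret retina for Ferret VAChT-SAP, given at one dose on postnatal days 9 and 10. Other doses, ages, species, conjugates and the peripheral retina are untested, so assume neither selectivity nor the same damage. By default, survey the full retinal depth and attribute the phenotype to the treatment rather than to starburst loss.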